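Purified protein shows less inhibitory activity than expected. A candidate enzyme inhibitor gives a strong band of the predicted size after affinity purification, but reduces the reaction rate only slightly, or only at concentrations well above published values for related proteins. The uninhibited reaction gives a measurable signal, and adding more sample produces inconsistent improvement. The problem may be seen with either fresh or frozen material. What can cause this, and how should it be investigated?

Most often, only a small fraction of the protein is correctly folded, since a strong band shows size and abundance but not activity. Compare reducing and nonreducing gels and run size exclusion, assaying each peak. Disulfide-linked ladders or material in the void volume call for refolding with reduced and oxidised glutathione, or secretory expression. Poor activity in fresh material makes freezing an unlikely cause.

Assay conditions come next, and are quickest to check. Run a known inhibitor alongside matching volumes of the sample's buffer, because imidazole, salt or altered pH can make larger additions behave erratically. Desalt if the buffer has an effect. If the known inhibitor also looks weak, lower the enzyme concentration, keep substrate near or below Km, preincubate for 30 minutes and measure initial rates. Even a tight inhibitor cannot neutralise a molar excess of enzyme.

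If the assay and folding look sound, cleave the tag, which may obstruct binding, and confirm concentration and identity by A280 and intact mass. Spin the sample first so that precipitate is not counted.

Finally, the candidate may prefer another enzyme or need a partner subunit, as close relatives can differ greatly in specificity. Test the exact enzyme and species used in the published work, ideally beside native inhibitor. A well-folded, untagged protein that remains weak across independent preparations is probably a weak inhibitor of that target.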